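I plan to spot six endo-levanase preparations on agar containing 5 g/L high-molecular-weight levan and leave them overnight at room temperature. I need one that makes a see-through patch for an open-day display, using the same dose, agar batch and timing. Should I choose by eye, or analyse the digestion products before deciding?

Choosing by appearance can lose active candidates whenever the visible response takes more than activity alone. A DNA-based sensor, similarly, can bind cortisol and give no signal, probably because its shape barely changes. On levan agar, partial digestion can produce cloudiness, so someone cataloguing active enzymes would have to count turbid zones too and confirm them by chromatography.

Your display, though, needs the transparent patch itself, under exactly the conditions you are testing. A preparation that only clouds the agar may well be active, but proving that wouldn't make it suitable. Choose by eye, and take whichever gives the best clear patch.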